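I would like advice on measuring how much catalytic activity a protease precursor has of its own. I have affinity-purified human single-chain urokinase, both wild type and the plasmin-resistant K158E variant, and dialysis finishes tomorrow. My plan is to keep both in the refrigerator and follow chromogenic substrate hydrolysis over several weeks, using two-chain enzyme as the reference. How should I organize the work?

Protect both proteins as soon as dialysis ends. Urokinase appears to cut after residue 158 even when it is glutamate, so refrigerated K158E can accumulate enough two-chain enzyme to swamp any intrinsic activity.

1. Store both in phosphate-buffered saline, pH 7.4, with 10 mM benzamidine.
2. Each assay day, concentrate an aliquot while it is inhibited, then remove the benzamidine by size exclusion.
3. Immediately assay 100 nM protein with 50 µM substrate at 37 °C, beside a blank and your reference. Discard leftovers.
4. Run reducing and nonreducing gels, since the column cannot remove two-chain enzyme. Bands near 36 and 24 kDa on reduction indicate activation.
5. Calculate the apparent active fraction, f = v / [kcat × E × S / (KM + S)], from the blank-corrected rate v, total enzyme E, substrate S and your reference's constants.

Evidence for mutant activation is limited, and month-long protection is unproven, so track f from tomorrow onward. If it rises beyond replicate error, make a new batch even if the gels look clean. If fresh protein matches the blank, report an upper limit.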